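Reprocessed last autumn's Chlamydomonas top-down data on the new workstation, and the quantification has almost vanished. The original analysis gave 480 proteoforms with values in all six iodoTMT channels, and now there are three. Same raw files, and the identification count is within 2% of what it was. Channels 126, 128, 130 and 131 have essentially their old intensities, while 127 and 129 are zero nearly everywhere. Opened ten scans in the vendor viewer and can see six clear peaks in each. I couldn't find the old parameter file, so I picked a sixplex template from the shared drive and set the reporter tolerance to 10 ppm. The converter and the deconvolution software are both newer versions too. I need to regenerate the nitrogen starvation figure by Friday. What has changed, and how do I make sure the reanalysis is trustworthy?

The template almost certainly has the wrong 127 and 129 masses. IodoTMT uses the N variants, whereas older TMT sixplex used the C variants, about 50 ppm higher and outside your window.

1. Check one raw scan. You should see 127.1248 and 129.1315, while the template probably lists 127.1311 and 129.1378.
2. Correct those masses, keep 10 ppm and rerun one file. Also confirm the cysteine tag (329.2266 Da) and your lot's impurity corrections.
3. If the masses were already right, inspect that scan after conversion and deconvolution, and roll back whichever step loses the peaks.
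4. Reprocess everything, expecting roughly 480 complete proteoforms. Confirm the sample assignments and plot new against old intensities for every channel.

Once those agree, regenerate the figure and archive the parameters and software versions beside it.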